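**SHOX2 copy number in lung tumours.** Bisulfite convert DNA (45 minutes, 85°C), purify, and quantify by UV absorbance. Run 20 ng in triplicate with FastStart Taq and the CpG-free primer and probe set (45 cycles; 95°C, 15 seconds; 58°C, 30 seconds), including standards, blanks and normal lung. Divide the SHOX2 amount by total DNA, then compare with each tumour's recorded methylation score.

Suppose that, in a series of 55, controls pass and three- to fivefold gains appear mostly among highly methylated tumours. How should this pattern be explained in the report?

Let's start with what produces the signal. The probe reports amplifiable converted SHOX2 molecules, and we divide by DNA mass measured after conversion and purification. If there were no gains, every tumour should sit near normal lung, unless something else changed one of those quantities.

We might worry that methylated DNA amplifies better, since it retains cytosines that unmethylated DNA loses. But those differences occur at CpGs, and our primers and probe cover none, so they see the same binding sites either way. Any CpGs between those sites could affect melting slightly, but a three- to fivefold error needs roughly 4–6% more amplification in every one of about thirty cycles. That is unlikely for a short product denatured at 95°C, and the usual bias favours the less GC-rich, unmethylated template anyway.

Next we look at the denominator. Absorbance also counts RNA and fragments too short to amplify. These mostly make copy number look lower. To create our pattern, the normal lung and weakly methylated tumours would have to be severalfold poorer in usable DNA than the highly methylated ones, which is unlikely with common processing and passing controls.

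Finally, we ask what the methylation score means. If it counts methylated SHOX2 against another locus or total DNA, extra methylated copies raise it directly. Tumour-rich samples also show both changes more clearly. These points affect how we interpret the association, but neither creates gains where none exist.

We should therefore report real SHOX2 copy gain associated with high methylation, measured by an assay designed to be independent of methylation state. We should give the gains relative to normal lung and state how the score was normalized, since amplification of methylated copies may account for part of the high scores. The data do not show that either change causes the other.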